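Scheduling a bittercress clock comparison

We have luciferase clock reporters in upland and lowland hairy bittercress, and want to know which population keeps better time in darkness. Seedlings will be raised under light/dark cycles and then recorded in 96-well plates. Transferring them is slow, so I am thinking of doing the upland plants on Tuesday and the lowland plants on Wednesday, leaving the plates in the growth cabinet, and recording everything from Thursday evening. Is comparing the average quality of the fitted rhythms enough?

Change the loading first, because one population would get two extra light/dark cycles in the wells and the other only one. In Arabidopsis entrained in white light and assayed on 3% sucrose with DMSO, one to three such cycles progressively weaken rhythms in darkness and delay them by about an hour each. Bittercress need not respond identically, but treat the wait as a variable to control. Match age too, since older seedlings could account for the effect.

Sow both populations together, transfer them in the second half of the day, and record from that dusk.

An average of fitted rhythms also flatters whichever population has more seedlings too weak to fit. Use FFT-NLLS to obtain each seedling's relative amplitude error (RAE), where higher means less reliable, and assign failed fits a value of 1. Report the mean including those seedlings, the fitted-only mean and the percentage that failed.

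For your run, recruit a second pair of hands, load same-age seedlings from both populations onto each plate on Thursday afternoon, and start at dusk.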